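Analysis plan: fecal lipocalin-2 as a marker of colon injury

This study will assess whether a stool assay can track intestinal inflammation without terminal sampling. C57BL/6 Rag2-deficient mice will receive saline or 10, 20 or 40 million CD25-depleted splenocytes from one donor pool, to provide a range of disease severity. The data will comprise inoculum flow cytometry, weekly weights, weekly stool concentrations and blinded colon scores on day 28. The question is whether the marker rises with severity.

We will correlate the marker with histology and treat dose as an unordered category. A trend test across doses could wrongly reject a good marker, because 40 million cells may prevent the colitis that 20 million causes. Roughly 6 million conventional CD4 cells, together with B cells and residual CD25−Foxp3+ cells, can re-establish regulation at unchanged proportions. We will therefore report each subset as viable dose multiplied by its fraction. Because support for that threshold is limited, we will check it by directly comparing colon scores between the two highest doses.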